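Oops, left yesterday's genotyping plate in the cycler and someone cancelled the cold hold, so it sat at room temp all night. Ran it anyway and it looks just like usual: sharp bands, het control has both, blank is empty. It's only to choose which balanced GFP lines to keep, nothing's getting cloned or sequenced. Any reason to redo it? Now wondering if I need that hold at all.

No, there's no reason to redo it. The bands are sharp and both controls behaved, so go ahead and choose your lines.

You don't need the cold hold for routine genotyping either. PCR products are stable overnight at room temperature, and usually over a weekend too. Long holds at 4 °C also work the cycler hard and collect condensation in the block.

End the program after the final extension, or set a hold at 12 to 15 °C if you prefer to have one. Just keep the plate well sealed, since evaporation from the edge wells is the main nuisance, and give it a quick spin before opening. If you won't get to the gel for several days, put it in the fridge.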